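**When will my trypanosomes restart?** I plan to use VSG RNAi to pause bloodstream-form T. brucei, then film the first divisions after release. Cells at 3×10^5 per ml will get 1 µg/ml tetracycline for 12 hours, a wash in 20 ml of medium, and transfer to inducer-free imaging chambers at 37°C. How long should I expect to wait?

**Best answer:** You are treating the wash as time zero, having used a dose meant simply to switch things fully on. Washing removes only a fraction of any substance, so the greater the starting surplus, the likelier it is that an active amount remains.

Your tetracycline is about 500 times what this arrest needs. Carryover could keep VSG suppressed in the chambers, delaying division or making cells seem unable to restart. That failure hasn't been demonstrated, but I wouldn't predict a waiting time at your dose.

Use doxycycline, at the lowest concentration that fully arrests your clone. Start at 300 pg/ml and test 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml in tetracycline-free serum, taking the lowest whose growth curve matches routine induction in every repeat. Despite its potency, doxycycline at 300 pg/ml washes out well enough for recovery, while tetracycline needs about 2 ng/ml and reportedly varies more between experiments. After the low-dose pulse, expect growth to resume at roughly 24 hours, possibly from only a minority of cells, and film many fields for at least three days.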